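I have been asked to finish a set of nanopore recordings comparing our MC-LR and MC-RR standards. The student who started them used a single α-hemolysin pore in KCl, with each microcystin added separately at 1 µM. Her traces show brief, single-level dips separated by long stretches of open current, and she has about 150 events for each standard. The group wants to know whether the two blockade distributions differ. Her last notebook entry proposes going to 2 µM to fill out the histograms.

Before I add anything, I should ask whether a low count could mean an occupied pore. That happens with wild-type aerolysin in 4 M KCl, which catches microcystins readily and can keep them for hundreds of milliseconds. Micromolar MC-LR there can give two-level blockades that fail to clear, and I would drop to about 50 nM.

Her pore is α-hemolysin, though, for which micromolar loading is normal. The traces fit that, since each dip ends promptly and the channel is mostly empty. Going down to tens of nanomolar would only starve it of events.

I will follow her proposal and use 2 µM, keeping her buffer and voltage. I expect roughly twice the event rate, and I will glance at the first trace as I always do. For each standard, I want more than 500 events, drawn from at least three pores. Then I will calculate 100 × (I₀ − I)/I₀ from the open current I₀ and blocked current I, fit Gaussians, and compare the gap between their centers with the variation between pores.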